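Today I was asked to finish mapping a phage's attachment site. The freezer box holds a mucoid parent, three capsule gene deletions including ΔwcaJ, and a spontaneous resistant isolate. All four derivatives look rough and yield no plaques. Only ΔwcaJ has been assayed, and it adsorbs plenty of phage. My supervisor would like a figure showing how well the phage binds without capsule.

Letting ΔwcaJ represent the whole box is tempting, but its colonies cannot tell me whether large polymer remains. It might soak up most phage while its neighbours bind next to none. I will assay all four at equal density, sampling at minutes 10 and 60, and run their polysaccharides beside the parent's on an alcian blue gel. If binding grows only where large polymer survives, I cannot label it capsule-free. Other groups' results disagree on this, so I need to see for myself. My figure will pair each curve with its lane.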